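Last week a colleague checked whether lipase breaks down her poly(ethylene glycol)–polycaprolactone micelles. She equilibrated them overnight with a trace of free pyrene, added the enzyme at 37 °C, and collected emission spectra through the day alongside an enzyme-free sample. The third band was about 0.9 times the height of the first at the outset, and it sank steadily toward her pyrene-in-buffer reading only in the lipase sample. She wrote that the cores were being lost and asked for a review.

Her reading is sound. A falling I_III/I_I is the wrong thing to expect when the probe starts in water-like surroundings, as it does when attached to the chain ends of some poly(ester amide) nanoparticles. Those begin near 0.61, rise on hydrolysis, and can partly fall back, so their rates are compared by time to the peak.

Her probe is free pyrene, and its starting ratio of 0.9 lies well above the value in water. It really does occupy a less polar core, and losing that core should lower the ratio as the dye passes into the buffer. The steady enzyme-free sample ties the change to the lipase.

She should carry on as usual, dividing the intensity near 384 nm by that near 373 nm and plotting the result against time. The time taken to fall halfway to the buffer value is a practical way to compare runs at equal concentration and temperature. Her conclusion about core loss can stand, although a figure for the percentage of bonds cleaved would need a chemical assay.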